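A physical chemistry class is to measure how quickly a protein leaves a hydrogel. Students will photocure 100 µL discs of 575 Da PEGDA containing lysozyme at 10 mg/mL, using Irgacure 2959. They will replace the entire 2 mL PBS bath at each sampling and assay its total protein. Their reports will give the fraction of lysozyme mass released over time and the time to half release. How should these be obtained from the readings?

Cure the lysozyme in as planned and use the ordinary mass balance. Each disc starts with M₀ = 10 mg/mL × 0.1 mL = 1 mg. Every fresh bath collects only that interval's release, so a reading Cᵢ, corrected against a protein-free disc, represents mass VCᵢ. Adding intervals gives

Fₙ = V(C₁ + … + Cₙ)/M₀, where V = 2 mL.

This approaches one if all the protein can emerge and register in the assay. That condition fails for TGF-β1 and IL-4 photocured at tens of µg/mL into 4 kDa PEGDA with Irgacure 2959, where detectable F in PBS stays below 0.02. Those cargoes need their own pilots, with activity, curing and handling checks, followed where indicated by trying soaked blanks in the same medium.

Here the subject is concentrated lysozyme itself, which releases completely from 575 Da PEGDA. It stands in for no cytokine, and enzyme activity does not enter a mass balance. Plot F against time and interpolate the half-release time at F = 0.5.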